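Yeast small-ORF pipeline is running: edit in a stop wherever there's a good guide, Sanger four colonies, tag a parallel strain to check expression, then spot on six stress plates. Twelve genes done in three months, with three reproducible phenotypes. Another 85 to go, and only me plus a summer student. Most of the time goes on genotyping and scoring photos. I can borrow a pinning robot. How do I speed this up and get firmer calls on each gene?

Borrow the robot and run the remaining 85 as one batch in 96-well format, postponing tagging until you have hits.

1. Order guides and donors in plates. A stop placed wherever the guide falls may leave an active peptide, even at around 20 residues, so have each donor delete the ORF. Where that would disturb another gene, put a stop at about codon 2 and remove in-frame ATGs that could restart it. Each edit should destroy the guide site and create a diagnostic restriction or primer site. Keep edits silent in any overlapping gene.

2. Screen four colonies by colony PCR and sequence just two positives, ideally from separate transformations. If your first twelve edited at 80 to 90% and the new donors do as well, phenotype three clones directly and genotype hits and disagreements first, labelling unverified negatives as provisional. Lose the Cas9 plasmid, check for petites on glycerol, and freeze a master plate.

3. Pin at 384 density with four positions per clone, scattered wild-type controls taken through the same transformation, and a filler border to absorb edge effects. Run your six stresses plus an unstressed plate on three separate days, changing the layout.

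4. Stop scoring by eye. Photograph at about 24 and 48 hours with fixed lighting and camera position, and measure colonies with gitter, SGAtools or pyphe. Normalise to nearby controls, then to each strain's unstressed growth.

5. Set the calling rule beforehand, for example at least a 10 to 15% change in both independent clones at a 5% false discovery rate. Average repeat pins, because they aren't biological replicates.

6. Reserve dilution spotting, tagging and rescue for hits. Rescue by an untagged, low-copy ORF plasmid but not its start-codon mutant is your firmest evidence. If it fails, revert the edit to distinguish a local effect from a background mutation.

Check your nine negatives and remake any whose stop leaves more than a few residues. Tagging can't establish that they are null, since a C-terminal tag misses the upstream peptide and tagging the fragment itself may inactivate it.

Pilot with your twelve finished genes while the oligos are coming. Pinning transfers more cells than spotting and can hide mild sensitivity, so choose doses that reduce wild-type growth by about 30 to 50% and check that your three phenotypes reappear. If they don't, pin from diluted cultures or use liquid growth curves. The student can then own plates and imaging while you build strains.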